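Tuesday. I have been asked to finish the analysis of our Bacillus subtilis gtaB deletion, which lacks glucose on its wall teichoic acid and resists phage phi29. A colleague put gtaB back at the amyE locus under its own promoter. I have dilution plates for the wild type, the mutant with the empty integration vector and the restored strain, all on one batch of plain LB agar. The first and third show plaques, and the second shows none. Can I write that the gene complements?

These counts arise when a phage attaches to a cell, multiplies and spreads through the lawn. Attachment needs glucosylated teichoic acid, which needs the UDP-glucose made by GtaB. Plaques therefore tell me that the cells made enough receptor on that particular medium.

Could anything besides the gene have brought the receptor back? That is a real concern when a sugar-metabolism gene is switched on with xylose or arabinose. The inducer also changes the sugar supply, and in some mutants it restores infection by itself. Neither a pathway map without a bypass nor an unchanged bulk polysaccharide measurement excludes this, since a little receptor may suffice. With such a construct, I would need the empty-vector mutant on the same inducer before crediting the gene.

Our copy runs from its own promoter, though, and every strain grew on the same plain LB. Nobody added an inducer, so there is no extra sugar to account for. I can do the ordinary analysis.

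1. I will choose a dilution with separate, countable plaques for each sensitive strain.
2. I will calculate each titer as the plaque count divided by the product of the volume plated, in milliliters, and the dilution, written as a fraction.
3. I will divide the restored strain's titer by the wild-type titer to get its efficiency of plating.
4. For the empty-vector mutant, I will calculate the titer that one plaque at the lowest dilution would represent, divide it by the wild-type titer and report the efficiency as below that limit.
5. I will describe complementation as full if the restored strain is near one, or partial if it is clearly lower.

The strain with gtaB is sensitive, and its matched partner without gtaB is resistant on the same agar. I will write that the gene complements, with no further plates needed.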